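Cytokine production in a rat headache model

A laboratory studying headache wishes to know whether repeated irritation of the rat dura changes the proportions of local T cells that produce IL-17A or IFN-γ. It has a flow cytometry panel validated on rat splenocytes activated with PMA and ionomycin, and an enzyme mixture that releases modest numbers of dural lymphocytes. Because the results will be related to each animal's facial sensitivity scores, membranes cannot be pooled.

Copying the spleen assay would mean isolating cells and then activating them. In mouse dura, however, viability is reported to be substantially better when activation precedes digestion, perhaps because freshly digested cells cope poorly with prolonged stimulation. Survival matters because a percentage based on few cells is imprecise, and uneven death can distort it.

To adapt the mouse procedure, submerge the whole membrane in HEPES-buffered RPMI with 10% serum, 20 ng/mL PMA, 1 µg/mL ionomycin and brefeldin A at its recommended concentration. Culture it for four hours at 37°C under 5% CO₂. Only then treat it with collagenase D (2.5 mg/mL) and DNase I (125 µg/mL) for 30 minutes at 37°C. Disperse, strain and wash the cells for viability, surface and intracellular staining.

The mouse evidence is an unquantified report from one laboratory, and it may not extend to the thicker rat membrane. A small comparison of both orders should therefore decide the matter, using viability, absolute live T cell yield and staining above a brefeldin-only control.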